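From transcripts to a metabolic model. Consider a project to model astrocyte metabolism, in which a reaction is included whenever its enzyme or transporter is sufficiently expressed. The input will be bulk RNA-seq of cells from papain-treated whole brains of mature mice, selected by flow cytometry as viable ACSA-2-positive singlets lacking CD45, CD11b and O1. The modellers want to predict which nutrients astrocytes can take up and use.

Bulk sequencing reports all the RNA collected, whether or not its source cell survived. Poor neuronal survival therefore cannot guarantee a clean input. In this preparation, admitting ACSA-2-intermediate events raises neuronal and endothelial markers alike, so the model could acquire transporters from either lineage.

Gate the ACSA-2-high population separately and collect it alone. Both signals will fall, although traces persist. As evidence on the amount is thin, compare your own Slc1a2 and Aldh1l1 levels with neuronal Tubb3 and Snap25 and endothelial Pecam1 and Tie1. Assign reactions from the high-only data after verifying that both contaminating signals are low.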